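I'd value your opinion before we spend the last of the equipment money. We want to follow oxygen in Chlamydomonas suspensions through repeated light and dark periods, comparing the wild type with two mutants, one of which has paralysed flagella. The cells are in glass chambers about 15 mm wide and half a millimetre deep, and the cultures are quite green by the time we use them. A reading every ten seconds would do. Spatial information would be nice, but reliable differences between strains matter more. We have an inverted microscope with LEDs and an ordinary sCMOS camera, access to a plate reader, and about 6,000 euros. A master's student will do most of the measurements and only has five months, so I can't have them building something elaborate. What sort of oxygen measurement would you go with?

I'd buy a fibre-optic oxygen meter with sensor spots, from PreSens or PyroScience. You glue a spot inside the chamber and read it through the glass every second or so. It measures luminescence lifetime, so is far less sensitive to culture density than intensity imaging, and a student can learn it in a week. A single channel with temperature probe should fit your budget.

- Ask for optically isolated spots, which limit interference from chlorophyll and your LEDs, and check that they fit your 0.5 mm depth.
- Seal chambers without bubbles, and calibrate at the working temperature in air-saturated medium and fresh 1% sodium sulphite.
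- Match chlorophyll between strains, starting near 10 µg/mL, and add 5 mM bicarbonate to avoid carbon limitation.
- Try five minutes each of light and dark, comparing slopes across at least four independent cultures per strain.

The main trap is that the paralysed mutant settles while swimmers move with the light, so local oxygen can differ despite identical metabolism. Run each strain with the spot on the floor and then the ceiling. If the rates disagree, compare strains in a small stirred vial.

A borrowed Clark electrode is just as good for stirred measurements. Sensor film on your microscope is worthwhile only if maps become essential, and I'd skip the plate reader because controlled illumination is awkward.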